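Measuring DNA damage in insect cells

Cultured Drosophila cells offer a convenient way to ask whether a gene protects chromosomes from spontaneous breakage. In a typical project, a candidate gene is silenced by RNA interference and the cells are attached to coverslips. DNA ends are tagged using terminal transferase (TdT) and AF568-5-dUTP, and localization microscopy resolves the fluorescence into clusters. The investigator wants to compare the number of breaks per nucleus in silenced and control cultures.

The usual first choice is a TUNEL recipe written for apoptosis, with excess natural dNTPs and a one-hour incubation. Partial labelling is enough to reveal a fragmented nucleus, but in a count every unlabelled end is lost information. TdT appears to incorporate bulky dye nucleotides far more slowly than natural ones, so an end can be extended and still remain invisible. The essential changes are to supply more dye nucleotide than natural nucleotide and to lengthen the reaction.

1. Pre-extract, fix and wash the cells.
2. Prepare about 100 µL of TdT buffer per coverslip, containing 50 µM dye-dUTP, 10 µM total natural dNTPs and about 4 µL of TUNEL kit enzyme. Prepare a control without enzyme.
3. Incubate at 37 °C for 12 hours in a well-humidified chamber protected from light.
4. Wash three times with PBS, then block for 30 minutes.
5. Carry out any EdU click reaction and antibody staining, then image and count the clusters.
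6. Repeat on identically damaged samples with different dNTP concentrations and times. Adopt conditions at which background-subtracted counts level off while the enzyme-free control remains low.
7. Test specificity, since other free 3′ ends, including those at replication sites, can be labelled. A break inducer (200 ng/mL neocarzinostatin for one hour) should increase overlap with Ku or MRE11, whereas fork stalling with little breakage (1 mM hydroxyurea for four hours) should not. Confirm that the doses and antibodies suit fly cells.
8. Correct overlaps for crowding by randomly repositioning one channel's clusters within each nucleus about 20 times. Divide observed overlaps by the randomized mean, so that 1 represents chance, and compare with untreated cells.

Step 6 matters because the starting conditions derive from qualitative work in one laboratory. Nucleotide competition is an inferred explanation, and absolute detection efficiency has not been established. A change of dye calls for fresh optimization.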